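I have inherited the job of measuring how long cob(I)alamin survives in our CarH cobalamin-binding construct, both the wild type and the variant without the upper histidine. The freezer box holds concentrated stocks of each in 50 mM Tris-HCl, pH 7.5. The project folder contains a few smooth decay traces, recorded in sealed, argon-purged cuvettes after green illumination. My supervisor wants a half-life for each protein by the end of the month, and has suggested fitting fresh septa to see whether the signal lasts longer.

First I need to get both proteins into phosphate and run them beside the Tris samples. CarH loses Co(I) to Co(II) faster in Tris even under anaerobic conditions, with conversion complete in roughly an hour or two. However smooth those old traces are, they describe protein and buffer together.

I will start with 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, although that recipe is not optimised. The exchange must be thorough, because simply diluting the stocks tenfold would leave 5 mM Tris. Each pair gets the same pH, ionic strength, temperature, degassing and light exposure.

I will watch Co(I) fall at 388 nm and Co(II) rise at 475 nm. Where the decay is exponential, I will fit A(t) = A∞ + ΔA·exp(−kt) and take ln(2)/k as the half-life. If the buffers give different rates, I will add increasing amounts of Tris to phosphate samples and see whether k climbs. I will also freeze timed aliquots for EPR. Co(I) is silent, so the Co(II) signal should grow as the 388 nm band fades.

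What about the septa? The product should guide me. Oxygenated buffer takes Co(I) to Co(III) in about a millisecond without Co(II) building up. Air also oxidises Co(II) within seconds to minutes, giving a superoxo EPR signal and then absorbance at 352–359 nm. Slowly formed, persistent Co(II) would argue against a substantial leak, though trace oxygen would remain possible. If air really is getting in, phosphate will not help.

I will compare the proteins only within one buffer and put its identity, concentration, pH and temperature beside every number. Even the phosphate values will be lower bounds. The evidence for this effect is narrow, nobody can give me a general correction factor, and impurities or changes in the protein could be responsible, so I must measure the gain myself.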